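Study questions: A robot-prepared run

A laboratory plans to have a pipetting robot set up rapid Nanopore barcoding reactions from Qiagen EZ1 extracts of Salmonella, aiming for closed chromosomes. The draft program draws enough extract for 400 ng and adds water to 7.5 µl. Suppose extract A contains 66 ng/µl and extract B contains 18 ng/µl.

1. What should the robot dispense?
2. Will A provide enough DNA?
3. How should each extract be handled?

1. Fix the transfer at 2 µl of eluate plus 5.5 µl of water. More EZ1 eluate inhibits the reaction, a finding based on bench experience rather than a documented comparison, so dispensing by mass backfires.
2. It should. A provides 132 ng, and about 125 ng of unpurified DNA can close a Salmonella chromosome.
3. Send A through without cleanup. B provides only 36 ng, so clean it with 1× AMPure beads, elute in 20 µl of water, requantify and load up to 400 ng in 7.5 µl.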